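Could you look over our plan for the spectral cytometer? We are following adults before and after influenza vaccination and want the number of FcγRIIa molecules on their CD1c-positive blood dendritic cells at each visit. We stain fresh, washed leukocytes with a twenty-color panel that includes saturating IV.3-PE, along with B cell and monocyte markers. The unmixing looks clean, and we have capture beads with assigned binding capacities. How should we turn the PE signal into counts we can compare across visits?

A direct conversion could report a change in FcγRIIb as a change in FcγRIIa. These dendritic cells can carry both, and at saturation IV.3 binds both. You would measure roughly IIa + f × IIb, with f being the fraction of IIb bound. Unmixing cannot help, because PE has the same spectrum on either receptor. Background subtraction leaves the error in place, and less antibody leaves IIa uncounted.

The remedy is to block FcγRIIb in every measurement tube at every visit. A single pilot will not do, since IIb may vary between people and over time.

1. Titrate IV.3 on cells and on beads, as the two may saturate at different concentrations.
2. Hold the cells on ice in azide-containing buffer to keep surface receptor numbers stable.
3. Add a validated Fc block, such as Human TruStain FcX. Compare staining with and without it, because some products and serum compete with detection.
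4. Add unlabeled 2B6 at 10 µg/mL, starting with 15 minutes. Choose the aglycosylated N297Q variant, whose Fc binds Fcγ receptors poorly.
5. Leave it in, add saturating IV.3-PE and your panel for about 20 minutes, and wash cold. Prepare a matching fluorescence-minus-one tube.
6. In each run, stain anti-mouse capture beads with that IV.3 concentration, and acquire and unmix them with matching settings.
7. Fit log binding capacity against log PE signal. Convert the sample and the fluorescence-minus-one control, then subtract.
8. Report antibody-binding sites per cell, since bivalent binding can undercount receptors up to twofold.

Experience with this cross-reactivity varies between laboratories, so test it with a companion tube lacking 2B6. The block should bring B cells close to background and barely move monocytes. Increase it if B cells remain stained. The difference on your dendritic cells estimates the error avoided. Leave 2B6 out of any tube meant to measure FcγRIIb itself.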